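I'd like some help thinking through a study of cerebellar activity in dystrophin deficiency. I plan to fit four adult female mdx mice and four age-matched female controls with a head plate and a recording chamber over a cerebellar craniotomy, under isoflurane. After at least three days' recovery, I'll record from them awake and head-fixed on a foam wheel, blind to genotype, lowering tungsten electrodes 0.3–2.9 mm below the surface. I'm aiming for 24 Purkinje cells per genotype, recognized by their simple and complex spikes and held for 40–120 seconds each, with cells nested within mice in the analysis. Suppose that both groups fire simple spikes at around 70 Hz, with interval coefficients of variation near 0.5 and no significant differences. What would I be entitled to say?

I'll follow the signal from its source. Assuming the females are homozygous, their Purkinje cells lack full-length dystrophin, which helps organize inhibitory synapses. Firing also reflects intrinsic pacemaking and excitation, so a synaptic defect needn't reach the spike train. Isoflurane should have cleared after three days.

Next, the electrode selects cells, and different depths reach regions with different firing rates. Could that conceal an effect? If regions differed by roughly 30 Hz, even a 25-percentage-point sampling imbalance would shift the comparison by only about 8 Hz. With identical, blinded sampling, cancellation of a large effect seems unlikely.

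Finally, the spikes become averages from four mice per group. Assuming a between-cell standard deviation of roughly 25 Hz, I get a confidence interval on the difference of about ±18 Hz, wider if mice vary appreciably. Moderate effects could therefore remain.

I'd say that no difference was detected in simple-spike rate or overall regularity among active Purkinje cells in awake adult female mdx and control mice, with both showing ordinary values. I'd report the confidence intervals and take this as evidence against a gross baseline abnormality, without claiming equivalence or normal cerebellar function generally.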